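Dear student,

Living systems keep adjusting while we wait, and can obscure their first response. Block firing continuously in excitable lung cancer cells and they make fewer colonies. Block it for a day, wash, and count later, and they can make more, probably through rebound activity.

Similarly, a vaccinated monkey can test free of challenge virus months after exposure, yet have T cells that recognise a protein found only in that virus. An infection probably came and was contained. Neither final reading reveals the beginning.

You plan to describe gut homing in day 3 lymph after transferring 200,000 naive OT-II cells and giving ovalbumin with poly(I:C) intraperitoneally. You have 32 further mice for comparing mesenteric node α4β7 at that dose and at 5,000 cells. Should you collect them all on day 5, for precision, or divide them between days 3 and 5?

The first option checks an early claim after a delay in which differences can dissolve. Like the monkey's test, it would reassure you falsely, and you would present exaggerated gut homing as typical. Unlike the colony counts, it would show no reversal to arouse suspicion.

Transfers of 50,000–200,000 cells raise the nodal α4β7+ fraction on day 3, whatever competition might lead you to expect. By day 5 the bias has disappeared, and we don't know why. Please divide the mice, eight per dose per day. Estimate the gap between doses each day, and describe your early lymph phenotype as dependent on transfer size.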